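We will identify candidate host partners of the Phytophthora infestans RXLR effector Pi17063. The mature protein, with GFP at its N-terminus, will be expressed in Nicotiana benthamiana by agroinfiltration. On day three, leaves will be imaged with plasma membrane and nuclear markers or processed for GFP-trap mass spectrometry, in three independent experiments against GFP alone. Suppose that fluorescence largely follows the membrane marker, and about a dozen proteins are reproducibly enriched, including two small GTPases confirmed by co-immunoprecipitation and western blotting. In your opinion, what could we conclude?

The design suits a search for candidate partners. GFP alone accounts for proteins that bind the tag or beads, three independent experiments filter out sporadic contaminants, and co-immunoprecipitation confirms two of the mass spectrometry identifications.

One might wonder whether the bulky GFP inactivates the effector. To mislead us, it would have to disturb folding or cover a surface needed for targeting or binding. In RXLR effectors, however, the N-terminal region is mainly concerned with secretion and delivery, while activity inside the host generally resides in the C-terminal domain. Here GFP takes the place of the signal peptide, with the usually flexible RXLR region separating it from that domain, so this is the orientation least likely to interfere. The results also fit a folded protein. Free GFP occupies the cytoplasm and nucleus, whereas the fusion follows the membrane marker and recovers a reproducible set of proteins. An obstructing tag would more readily lose an interaction than create this pattern, so it gives little reason to doubt the candidates found.

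We can conclude that Pi17063 localises mainly to the plasma membrane when expressed in N. benthamiana and associates, directly or within complexes, with about a dozen host proteins. These are credible candidate partners, and the two confirmed small GTPases are the best supported and the first to follow up.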